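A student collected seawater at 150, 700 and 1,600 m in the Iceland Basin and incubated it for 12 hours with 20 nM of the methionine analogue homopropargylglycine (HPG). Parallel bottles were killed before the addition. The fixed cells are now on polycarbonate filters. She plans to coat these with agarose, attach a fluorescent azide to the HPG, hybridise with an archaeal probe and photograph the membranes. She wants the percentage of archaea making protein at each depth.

**1. Which way would her plan bias the answer?**

It would bias it downwards, because slowly growing cells are faint. Coating before the click reaction roughly doubles background, and standard azide can miss about half the cells that copper-chelating picolyl azide reveals.

**2. What should she do instead?**

She should click uncoated wedges in 300 µl of fresh copper mixture with 5–10 µM Alexa Fluor 488 picolyl azide, for 30 minutes in darkness at room temperature. After three water washes and drying, she can embed in 0.1% low-melting agarose, permeabilise and hybridise. Drying each wedge face down on a slide coated with 3% gelatine, then peeling it off, cuts background about threefold.

**3. How does she get a trustworthy percentage?**

She images at least 800 DAPI-stained cells per replicate at one long exposure, with a threshold that leaves under 2% of killed cells positive. She then divides HPG-positive archaea by all archaea. The combination with hybridisation is unvalidated, so she should first check cell and signal retention on spare wedges.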